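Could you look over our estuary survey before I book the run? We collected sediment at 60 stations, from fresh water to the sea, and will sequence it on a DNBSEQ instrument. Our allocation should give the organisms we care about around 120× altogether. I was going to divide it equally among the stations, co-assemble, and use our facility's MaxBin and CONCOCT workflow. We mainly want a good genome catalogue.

Sequence about 12 contrasting stations at 10× each if you are keeping that workflow. Your present split gives 2× per station, and less for scarce organisms. On any instrument, coverage that low is noisy, and coverage-based binners can mistake the noise for differences between genomes. CONCOCT's pseudocounts and logarithms add further distortion near zero.

1. Pick stations spanning the salinity range and sediment types. Organisms confined to omitted stations will be lost.
2. Barcode each station individually and assemble all reads together.
3. Give the binners 12 separate coverage columns. One summed column would hide the spatial differences they rely on.
4. Screen the bins with single-copy genes, and check taxonomy where references exist.

If every station matters, keep all 60 and switch to MetaGen. Its multinomial mixture works on raw counts, so additional shallow stations supply useful information.

Twelve is only a starting point, because experience differs between labs and longer contigs may soften the penalty. Before booking, simulate your allocation across 5, 10, 20, 40 and 60 stations, and score your workflow's precision, recall and adjusted Rand index.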